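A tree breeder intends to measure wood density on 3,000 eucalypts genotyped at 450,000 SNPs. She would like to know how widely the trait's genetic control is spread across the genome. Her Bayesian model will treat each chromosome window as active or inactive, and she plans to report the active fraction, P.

The usual approach estimates P from every marker, but at her 150 SNPs per record, a shared-variance model calls nearly all windows active in simulated cattle when only a tenth are. She should anticipate similar trouble in eucalypts and test for it. Individual window variances let active windows shrink to nothing, leaving P near its initial setting.

The test follows from how records arise. A tree's value is y = Σxb + e, where x counts alleles at each causal locus, b is that locus's effect and e is the residual. She already has genotypes, so choosing causal loci and drawing b and e produces traits whose P is known. A trustworthy analysis must return it.

She should build a few such traits with realistic heritability and allele frequencies, using her intended windows. She then fits the shared-variance model from 0.04 and 0.4 to all markers and to about 36,000 evenly spaced ones, borrowing the dozen per record that suits cattle.

Recovery with all markers justifies direct estimation, while failure on both panels calls for several assumed values. If only the sparse panel recovers P, she should try fixing its estimate in the dense fit, checking first against a true-P fit on her simulated traits.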